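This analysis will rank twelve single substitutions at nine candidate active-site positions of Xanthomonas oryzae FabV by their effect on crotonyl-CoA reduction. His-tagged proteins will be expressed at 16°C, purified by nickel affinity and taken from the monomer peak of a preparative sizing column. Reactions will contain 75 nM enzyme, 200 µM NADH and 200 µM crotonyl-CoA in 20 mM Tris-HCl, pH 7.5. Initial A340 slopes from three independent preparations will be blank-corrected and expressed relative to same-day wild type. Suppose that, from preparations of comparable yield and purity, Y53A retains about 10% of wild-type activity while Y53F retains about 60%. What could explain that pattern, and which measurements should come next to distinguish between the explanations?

Phenylalanine removes only the hydroxyl of Tyr53, whereas alanine also removes the ring, so I would first consider whether Y53A is simply misfolded. To explain your result, about 90% of that protein would have to be inactive. Comparable yields and collection of the monomer peak make that unlikely, although local rearrangement remains possible. Your substrate concentrations also may not be saturating, so the tenfold drop could reflect a higher Km, a lower kcat or both.

The likeliest reading is that the aromatic ring does most of the work and the hydroxyl contributes modestly, since an essential proton donor would be unlikely to leave 60% activity when removed. The ring could position the acyl substrate, support NADH binding or pack against residues that shape the active site. Next, measure kcat and Km for wild type and both mutants, varying each substrate with the other as near saturation as practical. A raised crotonyl-CoA Km with preserved kcat would favour substrate recognition, while a reduced kcat would favour impaired catalytic geometry. Measure NADH binding directly by fluorescence titration or calorimetry, and compare melting temperatures to assess packing. Y53L would then help distinguish aromaticity from hydrophobic bulk.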